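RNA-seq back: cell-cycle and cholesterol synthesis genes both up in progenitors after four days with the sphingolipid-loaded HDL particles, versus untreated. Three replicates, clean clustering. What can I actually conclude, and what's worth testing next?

You can conclude that the loaded particles shift expression toward cycling and cholesterol synthesis, assuming the replicates were independent cultures. You can't yet credit the sphingolipid, because untreated cells don't control for the HDL. The carrier can extract cholesterol and activate SREBP2, which is my first guess for the synthesis signature. It might explain the cycling too, since empty apoA-I/phospholipid disks can expand mouse LSK cultures in serum and SCF, though that may not hold for your cells or particles. Dividing cells also raise cholesterol synthesis genes, and four days allows the cell mixture to change.

I'd test in this order:

1. Compare untreated cells, empty particles, loaded particles and sphingolipid on albumin, with matched doses. Measure absolute counts, EdU, viability and progenitor markers on day four. If empty matches loaded, the carrier explains it.
2. Run qPCR for Hmgcr, Sqle, Ldlr and Abca1 at 6 and 24 hours. Synthesis genes rising and Abca1 falling before cycling changes would favor cholesterol depletion. Check Abca1 and lineage markers in your existing data now.
3. If that pattern appears, measure efflux and try adding back LDL or using cholesterol-loaded particles. Include LDL alone, since it can itself drive proliferation. Losing both signatures would link cholesterol handling to growth. Statins are harder to interpret because they inhibit growth anyway.
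4. If loaded beats empty, titrate the sphingolipid at constant carrier and block its receptor, if it has one. Sphingomyelin can itself enhance efflux.

Use colony assays before claiming more functional progenitors, and hold further sequencing until the empty particle control is included.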